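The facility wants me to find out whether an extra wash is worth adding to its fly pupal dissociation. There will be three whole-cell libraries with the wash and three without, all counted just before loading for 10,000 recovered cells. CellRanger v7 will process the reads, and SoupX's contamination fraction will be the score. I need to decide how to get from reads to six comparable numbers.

Each score will be a property of whichever objects I let into the calculation. If the admission rule lets blanks through, their content is all background, and the score can climb. If it does so unevenly, a difference in sorting masquerades as a difference in cleanliness.

Cell calling is my admission rule. Empty droplets that pass it look fully contaminated, which is probably how they distort SoupX. A couple of affected unwashed libraries could sell us a useless wash, while affected washed ones could hide a real benefit.

CellRanger v7 can overshoot expected recovery by thousands in some libraries and not others, and the resulting severalfold inflation could dwarf the wash's effect. The evidence for this is narrow, so I'll diagnose each library before changing it.

I'll start with default calls and six log UMI histograms. Libraries near 10,000 with no low peak can stand. Those with a surplus and a low peak get `--force-cells=12000`, raised to 14,000 if the peak is lost altogether. Each then gets a threshold at its own trough, since one shared cutoff may not suit them all. Barcodes below it go, unless provisional clusters reveal distinctive markers. After reclustering, I'll run `autoEstCont` with the untrimmed raw matrix and report estimates that hold steady across nearby caps.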